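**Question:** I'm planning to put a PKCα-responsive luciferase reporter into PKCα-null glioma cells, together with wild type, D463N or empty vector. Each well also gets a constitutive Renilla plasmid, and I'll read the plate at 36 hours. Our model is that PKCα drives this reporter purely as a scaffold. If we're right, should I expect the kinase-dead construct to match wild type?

**Best answer:** Uneven transfection is the usual first concern, but your Renilla control covers it.

Your prediction supposes that disabling one job leaves the molecule's other jobs untouched. Since the same parts often serve several, a targeted change can spoil more than one and make its target seem essential. Virologists meet this with Rev, an RNA-exporting protein of an equine virus. A mutant chosen because its copies can't stick together also ends up in the wrong compartment, so its failure overstates the need for sticking together.

Scaffolding is the job at risk in your case. D463N could give little signal even if your model is correct, and you would abandon it for a catalytic one.

This mutant is primed normally, yet its ATP affinity is down more than 1,000-fold. D463H is equally inactive, is down about 100-fold, and can reproduce or exaggerate wild-type behaviour. With an illustrative wild-type Kd of 5 µM and 2 mM ATP, those losses leave under 30% and about 80% occupancy, which might explain the contrast. Other groups get mixed results, so you'll have to establish what your reporter does.

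Add D463H, match protein levels by blot, and measure both ATP affinities by titration, since a single thermal shift won't settle them. A signal from either mutant shows that the reporter can run without PKCα catalysis. If D463H exceeds wild type at endogenous levels, consider a bypass. A low signal from D463N alone leaves your model open.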